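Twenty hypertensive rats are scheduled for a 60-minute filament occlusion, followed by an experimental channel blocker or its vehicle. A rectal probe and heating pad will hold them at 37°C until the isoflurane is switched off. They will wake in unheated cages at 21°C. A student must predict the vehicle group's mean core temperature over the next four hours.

A hasty curve would stay level or rise, missing a likely 2–3°C dip. Start instead from heat balance. The pad masks anesthetic heat loss, and impaired regulation outlasts both pad and gas. Each rat therefore falls toward 37 − 2.5 = 34.5°C about 45 minutes after waking, then rewarms over hours. Staggered troughs make the mean slightly shallower. Fever cannot be assumed to compensate, because such rats hover at 37–38°C even when warmed. This extrapolates from rats without stroke, so verify it with five-minute core logging.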